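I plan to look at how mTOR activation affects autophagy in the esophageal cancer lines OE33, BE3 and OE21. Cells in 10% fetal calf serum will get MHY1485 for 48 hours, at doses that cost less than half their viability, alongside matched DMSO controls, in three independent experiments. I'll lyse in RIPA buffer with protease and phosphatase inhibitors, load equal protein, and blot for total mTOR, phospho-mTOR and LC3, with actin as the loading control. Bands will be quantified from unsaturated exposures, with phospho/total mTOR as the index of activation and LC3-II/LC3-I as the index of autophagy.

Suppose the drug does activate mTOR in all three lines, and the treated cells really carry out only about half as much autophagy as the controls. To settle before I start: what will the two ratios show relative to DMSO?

Phospho/total mTOR should rise, provided the antibody recognises a site that tracks activation, such as Ser2448. LC3 is harder, because LC3-II is made as autophagosomes form and destroyed after they fuse with lysosomes. Could it accumulate even though autophagy falls?

That would require clearance to be impaired, and MHY1485 does impair it: besides activating mTOR, it inhibits autophagosome–lysosome fusion. Reduced initiation pushes LC3-II down, but blocked clearance pushes it up, and 48 hours allows ample accumulation. DMSO controls don't share the block, so I could mistake halved autophagy for an increase.

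I'll therefore run both treatments with and without saturating bafilomycin A1 for the last 2–4 hours, and compare the LC3-II/actin that it adds. That increment should be smaller with MHY1485, and p62 accumulation would support reduced degradation.

Relative to DMSO, I expect **phospho/total mTOR to rise and LC3-II/LC3-I probably to rise too**, by an amount that may vary between lines. The LC3 ratio will not reliably report the halving of autophagy.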